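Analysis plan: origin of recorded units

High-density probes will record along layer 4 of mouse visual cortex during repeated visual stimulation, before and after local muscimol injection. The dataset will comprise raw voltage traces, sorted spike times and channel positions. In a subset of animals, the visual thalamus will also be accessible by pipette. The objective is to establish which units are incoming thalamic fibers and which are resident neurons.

Classification will rest on firing that persists amid nearly silent cortex. An unchanged rate will not be required, because thalamocortical axons can themselves lose about four fifths of their activity.

Small, multipeaked, widespread and multiunit-labeled clusters will remain eligible. For each, up to 50,000 raw spikes will be averaged across channels, corrected for sampling offsets and displayed clipped near 5 µV. The waveform criterion is a brief spike followed by a second peak exceeding 1 ms and 10 Neuropixels 1.0 channels.

Post-drug rates and post/pre ratios will be compared among neighboring units with stable waveforms in well-silenced regions. Ratios near 0.2 for axons and 0.02 for neurons will serve only as guides, since no validated threshold exists. Units showing both the waveform and persistent firing will be designated putative axons, and discordant units will remain unclassified.

Because findings across laboratories are mixed, the analyst must verify these assignments in the accessible subset. Thalamic tetrodotoxin (100 nL, 100 µM), given after muscimol, should abolish the remaining axonal spikes.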